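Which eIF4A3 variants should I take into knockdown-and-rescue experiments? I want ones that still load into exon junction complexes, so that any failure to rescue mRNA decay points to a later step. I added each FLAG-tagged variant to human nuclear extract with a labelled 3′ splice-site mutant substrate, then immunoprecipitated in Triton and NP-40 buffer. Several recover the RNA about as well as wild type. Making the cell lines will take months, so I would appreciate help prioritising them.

Your substrate stalls with the spliceosome still on it, and in that buffer eIF4A3 can recover it without ever clamping, probably through spliceosomal proteins. A variant that is recruited but never deposited could look normal, and you would wrongly blame its failed rescue on a later step.

Choose your variants after a pulldown in 1% Empigen BB. This strips away the loose association but leaves the closed eIF4A3–MAGOH–Y14 complex on the RNA, with no crosslinking required.

1. Prepare your stalled substrate and its splicing-competent parent, plus versions of each with a first exon of about 15 nucleotides. These are too short for deposition.
2. Splice for about two hours with each tagged variant present throughout, because core subunits hardly exchange afterwards. Include wild-type eIF4A3, tag alone and FLAG-Y14. Although Y14 binds RNA indirectly, it still pulls down spliced mRNA in Empigen.
3. Halve each reaction. Immunoprecipitate one half in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. For the other, include 1% Empigen during binding and all washes.
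4. Digest with proteinase K, extract the RNA and run it alongside 12% of the input.
5. Calculate each species' recovery as [(bead signal − tag-only signal)/input signal] × 0.12, and compare the buffers.

Read the controls first. Both wild-type baits should recover normal mRNA and full-exon stalled RNA in either buffer. Short stalled RNA should appear only with eIF4A3 without Empigen, and short spliced mRNA should stay near background.

Then prioritise variants whose recovery of spliced mRNA in Empigen resembles wild type. Resistance has been shown only qualitatively, with wild-type baits and one substrate family, so your own wild-type yield is the benchmark. A variant that loses its signal may either fail to clamp or form a weaker complex. Neither makes a clean test of a later step.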